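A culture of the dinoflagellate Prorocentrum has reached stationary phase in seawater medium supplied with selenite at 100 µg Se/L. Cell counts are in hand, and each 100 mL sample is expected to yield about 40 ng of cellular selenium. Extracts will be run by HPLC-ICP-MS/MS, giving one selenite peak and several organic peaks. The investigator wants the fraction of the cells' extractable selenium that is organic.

The customary preparation is a rinse in isotonic saline, which wrongly assumes that all external selenite is dissolved. To see what is needed, write the measured selenite as

S = I + M + B,

where I is internal, M is in trapped medium, and B is bound to surfaces. With organic selenium O, the desired fraction is O/(O + I), but the observed fraction is O/(O + I + M + B). Both extra terms push it down.

Each 10 µL of this medium carries up to 1 ng of selenium. If a wash leaves a fraction r of the old liquid, n washes leave M × rⁿ, so repetition is powerful. B need not obey this dilution law. Lowering it further calls for phosphate in every wash, which probably competes for the binding sites. Glass-fiber filtration can leave S several times higher despite phosphate, so cells should be centrifuged. The procedure follows.

1. Chill a pH 7.5 solution of 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃ on ice. Exclude calcium and magnesium to avoid precipitates.
2. Collect the cells at 5,700 × g and 4 °C for 20 minutes.
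3. Disperse them in the solution in a 5 mL tube, centrifuge at 3,800 × g and 4 °C for 10 minutes, and discard the supernatant.
4. Complete three such washes and freeze at once in liquid nitrogen.

Because B travels with the pellet, a selenium-free rinse cannot establish that B is zero. Instead, measure S and O per cell in extracts of one pooled culture washed once, twice and three times, with and without phosphate, verifying S by standard addition. S should flatten while O stays constant. A still-declining S calls for another wash. A declining O suggests leakage or lost cells, and calls for a different salinity or spin force.

This check matters because the settings are not optimized and support across species is narrow. Even a plateau does not prove S = I, so report S as putative, wash-resistant selenite alongside O/(O + S).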